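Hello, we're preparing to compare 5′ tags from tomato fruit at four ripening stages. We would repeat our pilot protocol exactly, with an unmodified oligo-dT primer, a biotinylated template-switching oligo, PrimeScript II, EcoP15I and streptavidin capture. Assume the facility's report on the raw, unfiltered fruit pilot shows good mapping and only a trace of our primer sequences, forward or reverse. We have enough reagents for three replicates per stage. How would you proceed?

Go ahead with all twelve libraries using the reagents you have. An unmodified oligo-dT primer in a template-switching tag protocol is a concern when byproducts containing its sequence take up many reads. In that situation I would try 5′ biotin-TEG on the primer as well as on the switching oligo. Your report covers unfiltered reads in both orientations and finds only a trace, so your protocol needs no such change. Keep the pilot's concentrations, cleanup and gel cut, prepare three replicates per stage, and send them for sequencing.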